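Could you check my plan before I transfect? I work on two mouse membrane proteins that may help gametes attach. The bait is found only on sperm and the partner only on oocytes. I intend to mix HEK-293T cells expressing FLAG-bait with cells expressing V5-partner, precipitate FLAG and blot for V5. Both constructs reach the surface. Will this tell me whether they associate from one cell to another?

Yes, your design fits the question. Putting one protein in each population can mislead when the bait normally shares a membrane with its partner and needs that copy to capture another from a neighbour. Your bait is confined to sperm and your partner to oocytes, so separating them reproduces their natural arrangement. There is no reason to add partner to the bait cells.

Mix the populations about 24 hours after transfection and give them about 48 hours in contact. Include empty-vector cells with V5-partner cells to measure sticking to the beads, and bait cells with empty-vector cells to check antibody specificity. Also grow and lyse the two populations separately, then combine the lysates to measure association after extraction.

Blot inputs and precipitates for both tags, and divide precipitated V5 by recovered FLAG. A ratio above the empty-neighbour and combined-lysate controls, with a clean no-bait lane, supports association between cells, although it does not prove direct binding. Otherwise, report that association was undetected under these conditions.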